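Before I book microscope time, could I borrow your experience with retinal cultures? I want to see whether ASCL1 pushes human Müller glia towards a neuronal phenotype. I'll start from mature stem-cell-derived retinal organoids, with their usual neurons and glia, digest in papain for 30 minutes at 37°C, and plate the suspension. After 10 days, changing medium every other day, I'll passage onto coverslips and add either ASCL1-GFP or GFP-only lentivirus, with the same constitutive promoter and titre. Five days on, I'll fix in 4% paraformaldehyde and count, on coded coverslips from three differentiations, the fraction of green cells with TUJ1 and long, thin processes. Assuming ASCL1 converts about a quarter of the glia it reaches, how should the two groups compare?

Your readout is a green cell that looks like a neuron, so my first thought is whether any could have been neurons all along. The organoids are full of them, and lentivirus can transduce non-dividing cells, so a survivor could be green, TUJ1-positive and process-bearing without any conversion.

But how many would get that far? Papain and trituration strip their processes, and mature retinal neurons do poorly in ordinary adherent culture. Over ten days, dying and loosely attached cells leave with the medium changes while the Müller glia spread and divide. Passaging then costs you more of the remaining neurons. I'd expect mostly glia on the coverslips, with a few stragglers.

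Those stragglers also go into both groups, from the same suspension, and meet the same promoter and titre. To fake a conversion rate of a quarter, they would have to be abundant and then be selectively labelled or kept alive by ASCL1 over just five days. That isn't plausible from such a depleted population. They should add a small background, which your GFP-only coverslips measure directly, so I wouldn't change the design.

That leaves the arithmetic. If the background is roughly 2%, just for illustration, and ASCL1 converts a quarter of the other 98%, you'd score about 26% against 2%. At five days the converted cells will probably look immature, with small bodies and one or a few thin processes, but they should stand out from broad, flat glia. The exact percentages will vary among your three differentiations, so compare the groups within each.

Go ahead and book the microscope. On your assumption, roughly a quarter of the green cells with ASCL1 should be TUJ1-positive with long, thin processes, against a few percent at most with GFP alone, where nearly all should still look like glia.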